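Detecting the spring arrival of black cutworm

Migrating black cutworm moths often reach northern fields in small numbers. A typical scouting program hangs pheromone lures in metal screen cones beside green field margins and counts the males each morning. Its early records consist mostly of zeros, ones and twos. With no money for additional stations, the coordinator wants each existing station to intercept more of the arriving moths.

A fresh lure and a large cone provide odor and capacity, but they do little to make a trap conspicuous. In the corn earworm, another night flier, males seem to rely partly on brightness against vegetation, and plain metal cones can take fewer than half as many as white ones. Whether black cutworm behaves similarly must be established before a network is converted.

Cover the outside of a cone with white cheesecloth, and cover its collector with a second piece so that it remains removable. Leave the mouth and funnel unobstructed. Yellow is a reasonable alternative, whereas green, gray and black are poor choices. Keep foliage from screening the trap, and renew dirty cloth.

At several sites, install one covered and one plain cone with matching lures, exchanging their positions daily. Express each count as a fraction of that site's nightly total, and examine the counts themselves too. Nights without moths yield no fraction, so sparse flights need longer testing. Adopt the covering if its advantage persists, and recalibrate any action thresholds derived from plain traps.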